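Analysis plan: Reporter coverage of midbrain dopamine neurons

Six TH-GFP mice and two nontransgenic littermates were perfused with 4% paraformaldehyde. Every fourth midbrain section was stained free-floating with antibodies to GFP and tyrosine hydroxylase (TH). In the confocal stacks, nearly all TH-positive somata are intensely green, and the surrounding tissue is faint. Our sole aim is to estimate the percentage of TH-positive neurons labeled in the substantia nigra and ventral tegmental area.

The existing staining will be analyzed without further treatment. Routine anti-GFP staining of aldehyde-fixed brain can miss expressing astrocytes even when neurons are bright. A claim that astrocytes lack GFP would therefore require comparing unheated sections with neighbors heated before blocking in 0.1 M Tris (pH 8.0) and 50 mM glycine for 15 minutes at 80°C. Our endpoint, however, involves only neurons that are already strongly labeled, and no astrocyte enters the calculation.

Fields will be sampled systematically from a random start within each region. A scorer will mark TH-positive somata with the GFP channel hidden, then classify them against a threshold derived from identically processed nontransgenic tissue. Overlap will be confirmed in individual optical planes.

Coverage will equal the number of double-positive neurons divided by the number of TH-positive neurons, multiplied by 100. We will report each animal's value and the regional mean with its 95% confidence interval. Conclusions will be confined to this neuronal population.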